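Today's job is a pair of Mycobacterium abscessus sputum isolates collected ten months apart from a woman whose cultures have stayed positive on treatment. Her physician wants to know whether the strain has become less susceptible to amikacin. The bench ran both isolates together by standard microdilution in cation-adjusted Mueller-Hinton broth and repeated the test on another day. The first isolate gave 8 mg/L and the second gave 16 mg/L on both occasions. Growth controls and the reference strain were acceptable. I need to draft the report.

Serial M. abscessus isolates with nearly identical broth MICs make me pause, because that pattern can conceal acquired durlobactam resistance. With that drug, losing the penicillin-binding protein PonA1 can raise the agar MIC enormously while broth barely registers it, and I would retest on agar.

The drug here is amikacin, though. It acts on the ribosome, broth microdilution is its established test, and the usual acquired high-level resistance, from a change in the 16S rRNA gene, shows up plainly in broth. The durlobactam finding gives me no reason to switch formats.

I will read these results in the ordinary way. The controls passed, and the ratio is 16 divided by 8, or twofold, which is within normal assay variation. Both values fall in the susceptible category under our current breakpoints. My report will give the two MICs and state that there is no meaningful change in amikacin susceptibility. No agar testing is needed, and the physician can consider other explanations for the persistent cultures.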